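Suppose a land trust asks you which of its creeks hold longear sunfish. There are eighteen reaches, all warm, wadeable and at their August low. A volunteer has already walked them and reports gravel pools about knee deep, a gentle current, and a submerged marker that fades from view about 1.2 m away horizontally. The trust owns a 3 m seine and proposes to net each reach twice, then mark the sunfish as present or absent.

A fish biologist would fix on that 1.2 m, because it is enough for snorkeling. You may feel that such hazy water calls for a net, but seine detection falls with clarity too. Those pools also favor the observer, since depth improves snorkel detection up to about 0.4 m and does nothing for a small seine. For bass and open-water minnows, expect snorkeling often to give two to three times as many detections, and to stay ahead near 1 m visibility.

So put on a mask. In good daylight, work upstream through 100 to 200 m at about 2 m per minute, covering all wadeable habitat. Go at least twice, noting clarity, depth, velocity and temperature.

Now, carrying this over to sunfish is an extrapolation, and fish tucked into cover may escape your eye. Check by snorkeling and then seining some reaches, and estimate each method's detection probability, p, with an occupancy model. After k independent visits, your chance of overlooking an occupied reach is (1 − p)^k. If that remains large, go back before writing "absent."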